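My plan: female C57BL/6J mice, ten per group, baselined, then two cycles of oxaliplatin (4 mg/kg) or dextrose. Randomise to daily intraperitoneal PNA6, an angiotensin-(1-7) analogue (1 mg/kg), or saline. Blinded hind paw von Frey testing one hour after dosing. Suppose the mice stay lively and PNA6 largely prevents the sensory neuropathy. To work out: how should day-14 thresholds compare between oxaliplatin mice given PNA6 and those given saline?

Day-14 withdrawal thresholds should be clearly higher with PNA6 than with saline, staying near baseline and the dextrose controls.

Oxaliplatin causes mechanical hypersensitivity, so saline-treated mice should withdraw from finer filaments. Preventing most of the neuropathy prevents most of that fall. Could sedation or weakness be raising thresholds an hour after dosing? That is unlikely in lively mice, and the dextrose-plus-PNA6 group would reveal any general dulling of withdrawal. Randomisation, matched injections and blinding cover handling and scoring bias.

Use the mouse as the unit, averaging its hind paws, and compare changes from baseline. Expect a large drop with oxaliplatin plus saline and little drop with oxaliplatin plus PNA6.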